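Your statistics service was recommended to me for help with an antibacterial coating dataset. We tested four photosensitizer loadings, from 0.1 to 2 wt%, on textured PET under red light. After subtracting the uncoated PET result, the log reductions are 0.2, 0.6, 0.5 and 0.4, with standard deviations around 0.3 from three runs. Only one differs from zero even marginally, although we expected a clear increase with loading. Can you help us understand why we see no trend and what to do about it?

The likeliest reason is that the effects are too small for three runs to resolve. With a standard deviation of 0.3, each mean has a 95% confidence interval of about ±0.75 log, wider than the whole spread of your results. The data suggest modest activity, but can't distinguish a rise from a plateau or a peak.

A real plateau is also plausible, because photosensitizers often aggregate and quench themselves at higher loadings, and only molecules near the surface contribute much. Compare the films' absorption spectra: broadened or shifted bands suggest aggregation, which favours a lower loading or better dispersion. Alternatively, the light dose may be too low, or bacteria may sit too far from the textured surface for short-lived singlet oxygen to reach them.

Check how much you subtracted, too. Bare textured plastic can remove cells by adhesion that a coating may largely prevent, so the correction could understate all four effects, though that alone wouldn't hide a trend. Dark counts on your coated films will show whether this applies.

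Reanalyse the raw log counts with loading and run as factors, including uncoated PET, and use Dunnett's comparisons against that control. This removes shared day-to-day variation and accounts for the common control. If you have dark counts, analyse each surface's lit minus dark log reduction instead, so each has its own baseline.

For the next experiment, enlarge the effect first, since resolving a 0.4 log difference could take about ten runs. Check that the lamp matches the absorption band, spread a thin inoculum under a transparent cover film, and try three times the light dose, with dark controls for every loading and bare PET. Then compare all loadings in five or six runs. If they still match, choose the lowest that works.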